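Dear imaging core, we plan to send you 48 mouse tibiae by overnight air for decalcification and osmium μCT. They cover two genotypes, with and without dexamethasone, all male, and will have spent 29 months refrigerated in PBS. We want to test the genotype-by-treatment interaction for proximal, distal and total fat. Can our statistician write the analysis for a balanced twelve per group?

Twelve specimens give twelve valid measurements only if each still holds its original contents, and yours will have had a long wait and a flight. A sample that has partly emptied still returns a plausible number, so the spreadsheet looks complete even when some entries are too low.

In tibiae with such a history, marrow can escape through a ruptured proximal cortex. We can't say whether storage or flying causes this, or how many of yours would be affected. It lowers proximal and total fat while sparing distal fat, so a well-stained distal end doesn't clear a bone. Losses could conceal your interaction, or create one if they cluster in a group.

Please have the analysis allow unequal numbers, differing by region, and add a column for cortical integrity. Send coded bones with their storage and batch records. Before segmentation, we'll examine the cross-sections and call each bone intact or ruptured, looking for a split wall with lost or escaping marrow.

Your statistician should tabulate those calls across the four groups, then compare ruptured with intact bones within each group and region. Distal values can be retained if that end is undamaged and the values agree. Fit the primary proximal and total models to intact bones only, giving the sample size for each region. If any group has no intact bones, report its proximal and total values as lower bounds, and treat a null interaction as inconclusive.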